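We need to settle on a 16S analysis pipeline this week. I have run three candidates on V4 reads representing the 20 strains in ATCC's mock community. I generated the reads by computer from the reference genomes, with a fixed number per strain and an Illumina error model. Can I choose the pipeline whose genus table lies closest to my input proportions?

Yes, score them against your inputs. Matching a single mock becomes unreliable when real cells are extracted, since a particular preparation can stray from its stated composition whichever kit is used. Your reads were generated by computer, so there is no cell preparation and you know the true proportions exactly. Sum the input reads by genus, convert them to shares and calculate Bray-Curtis dissimilarity to each pipeline's output. Prefer the lowest value, after checking for missing or spurious genera. This comparison needs no second supplier's cells.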